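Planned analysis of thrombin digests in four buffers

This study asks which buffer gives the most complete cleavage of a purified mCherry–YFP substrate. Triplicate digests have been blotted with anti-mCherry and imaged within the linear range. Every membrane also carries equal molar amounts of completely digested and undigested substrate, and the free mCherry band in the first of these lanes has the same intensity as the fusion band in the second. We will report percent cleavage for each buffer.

A ratio of band intensities gives a fraction of molecules only when both species yield the same signal per molecule. Anti-mCherry blots can fail this condition, with the free protein detected so weakly beside its parent that cleavage appears several times lower than it is. Where the relative response is unknown, the ratio needs calibration, or confirmation from the other fragment and an assay without transfer.

In this study, the two reference lanes already give that response. Equal amounts produce equal intensities on every membrane, so k, the fully digested product signal divided by the undigested fusion signal, is 1. The general expression P/(P + kU) therefore reduces to the ordinary ratio.

We will subtract local background, measure the free mCherry band P and the fusion band U in each lane, and report 100 × P/(P + U) as percent cleavage. Buffers will be compared using the mean and standard deviation of their three digests. No correction or additional assay is planned.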